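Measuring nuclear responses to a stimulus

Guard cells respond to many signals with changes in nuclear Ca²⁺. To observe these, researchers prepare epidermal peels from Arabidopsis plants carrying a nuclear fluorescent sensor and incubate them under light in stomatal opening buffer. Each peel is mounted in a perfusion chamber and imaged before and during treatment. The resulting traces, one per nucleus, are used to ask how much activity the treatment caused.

Guard cell nuclei can show repeated Ca²⁺ fluctuations in opening buffer alone, because its 20 µM CaCl₂ is enough to drive them despite the 50 mM KCl. Recording in that solution therefore mixes background activity with the response. Use the complete buffer to open the stomata, then take the baseline in an otherwise identical solution lacking CaCl₂. Deliver the stimulus in this solution too, where possible. As the evidence rests on one sensor, compare untreated peels in both solutions for a whole recording, and verify that wild-type cells remain responsive.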